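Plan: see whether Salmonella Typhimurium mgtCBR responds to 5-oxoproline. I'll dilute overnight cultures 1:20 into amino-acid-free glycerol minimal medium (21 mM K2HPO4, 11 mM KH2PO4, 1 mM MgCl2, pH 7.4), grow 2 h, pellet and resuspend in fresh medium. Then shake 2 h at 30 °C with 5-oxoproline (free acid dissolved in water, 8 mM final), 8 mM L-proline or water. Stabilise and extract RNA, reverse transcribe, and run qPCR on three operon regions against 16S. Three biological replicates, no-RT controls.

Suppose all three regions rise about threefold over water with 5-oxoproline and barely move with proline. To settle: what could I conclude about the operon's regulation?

If I wrongly concluded that this operon senses 5-oxoproline, where would the mistake have entered? The no-RT controls cover DNA contamination, and agreement across three regions supports a real rise in transcript. But neither water nor proline matches the acidity of the treatment. Proline is a nearly neutral zwitterion, whereas 5-oxoproline, with a pKa around 3.3, releases essentially all 8 mM of its protons.

That changes my phosphate from 21 mM base and 11 mM acid to 13 and 19 mM. The pH falls by about 0.45 units, from the stated 7.4 to just under 7.0, or to around 6.7 if the recipe really starts nearer 7.1. The treated cells therefore experience almost three times the proton concentration for two hours.

Is that enough? This particular operon responds to acidification through PhoP/PhoQ and through its ATP-sensing leader. Strong induction usually needs a pH nearer 5.5–6, so I would not expect full activation. However, threefold is a small part of its range, and 1 mM magnesium leaves plenty of room for induction. The pH shift could plausibly supply some or all of such a modest rise, and all three regions would follow together.

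I could conclude that adding the free acid raises mgtCBR RNA while proline does not, but I could not yet claim regulation by 5-oxoproline itself. I would repeat with neutralised 5-oxoproline, alongside medium brought with HCl to the pH that the free acid produces. Induction that survives neutralisation would support a response to the molecule, while induction reproduced by HCl would point to pH.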